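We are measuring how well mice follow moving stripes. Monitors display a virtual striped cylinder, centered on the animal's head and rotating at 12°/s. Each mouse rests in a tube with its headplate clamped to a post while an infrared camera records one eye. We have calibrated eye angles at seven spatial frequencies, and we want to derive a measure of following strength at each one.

Begin with the geometry. If the head is at p, the cylinder center at c and the screen at distance D, the fractional error in spatial frequency is at most roughly |p − c|/D.

With a freely moving mouse, software may limit that error by making c follow p. Quick shifts expand the stripes on one side, which can startle the animal into moving and so cause another shift. Such rigs need deliberately slow recentering.

Here the headplate is clamped. Since p is constant, c is set once, and nothing the mouse does can shift the cylinder. The ordinary derivation therefore holds.

Stripes rotating at velocity s, seen by an eye rotating at velocity e, slip across the retina at s − e. The fraction of stimulus motion that the eye cancels is e/s, which is the gain. Differentiate the eye angle, remove blinks and fast resetting movements, and divide the mean remaining velocity by 12°/s. Plot this gain against spatial frequency, reading 1 as perfect following and 0 as none.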